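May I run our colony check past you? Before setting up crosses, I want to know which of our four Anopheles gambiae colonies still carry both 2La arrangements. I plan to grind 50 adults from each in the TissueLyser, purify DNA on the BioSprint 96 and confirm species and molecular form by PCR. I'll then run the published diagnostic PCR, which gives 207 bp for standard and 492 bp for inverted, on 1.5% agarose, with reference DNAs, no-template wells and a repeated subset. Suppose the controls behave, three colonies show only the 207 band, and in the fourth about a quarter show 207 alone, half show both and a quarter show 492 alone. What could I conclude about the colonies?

The assay uses primers around an inversion breakpoint, so each arrangement gives its own product and a heterozygote gives both. That makes 207 alone a standard homozygote, 492 alone an inverted homozygote, and two bands a heterokaryotype.

Could mispriming be supplying a band? I'd wonder about that with an odd-sized product, but yours are both the predicted sizes, the references type correctly, the blanks are clean and the repeats agree. A spurious 492 would also have to appear in just one colony and replace the 207 in a quarter of its mosquitoes. That isn't credible, particularly when 1:2:1 is just what random mating would give.

So the fourth colony carries both arrangements, each at about 50%, and the other three appear fixed for the standard arrangement. Fifty adults represent 100 chromosomes, so finding no inverted copies puts 2La below roughly 3% in each of those colonies, with 95% confidence. Use the fourth as your source of both arrangements for the crosses.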